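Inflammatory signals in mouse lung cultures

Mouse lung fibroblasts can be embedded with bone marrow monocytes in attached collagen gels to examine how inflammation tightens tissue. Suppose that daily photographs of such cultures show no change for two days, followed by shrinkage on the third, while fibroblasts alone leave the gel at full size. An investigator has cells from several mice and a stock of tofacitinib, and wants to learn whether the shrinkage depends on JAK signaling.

Treat addition time as an experimental variable. Dosing at setup seems to cover the entire culture, but in human fibroblast–monocyte gels it can leave contraction intact even though tofacitinib started a day later largely prevents it. TGF-β receptor inhibition works early instead. The reason early tofacitinib fails is unknown, so replenishing it cannot be assumed to solve the problem.

Prepare triplicate vehicle, early and delayed gels from each mouse. Give 1 µM tofacitinib at 0 h to the early group. Keep the delayed group drug-free until 24 h, then dose into the existing medium to retain secreted factors. Match vehicle additions, and include fibroblast-only and early SB-505124 controls. Confirm that vehicle gels are still uncontracted at the later addition.

At 72 h, compute 100 × (uncontracted area − final area) / uncontracted area. The primary comparison is delayed treatment against vehicle, using means paired by mouse.

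This schedule rests on limited human evidence. Check it in mouse cells by trying other times within the lag, and verify phospho-STAT3 suppression before accepting a negative.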